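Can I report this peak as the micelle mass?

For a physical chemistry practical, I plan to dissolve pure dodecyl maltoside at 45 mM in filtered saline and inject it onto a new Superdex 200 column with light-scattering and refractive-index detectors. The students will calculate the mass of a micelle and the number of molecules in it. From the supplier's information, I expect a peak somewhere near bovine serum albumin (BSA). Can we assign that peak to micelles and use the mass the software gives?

Yes. A peak in that position needs more thought when the sample contains both protein and detergent. Some detergent-treated, protease-resistant prions from late-disease rodent brain emerge near BSA in detergent-free buffer despite being large multimers, and micelles can dominate the scattering there. Labs differ in what they find with such extracts, so anyone using one should check it by sedimentation and inject a detergent-only blank.

Your sample is pure detergent in filtered saline, so micelles are the only particles you are injecting. Use the ordinary procedure.

1. Equilibrate the column and detectors in the same saline containing about 1 mM dodecyl maltoside. This is comfortably above the critical micelle concentration of roughly 0.2 mM, so micelles persist as the band is diluted. It is the step that matters most for a good mass.

2. Hold the temperature constant and wait for both baselines to settle.

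3. Confirm that the detector calibration, angular normalization and delay between detectors are current.

4. Inject the sample, keeping the volume small enough that neither detector saturates. Set the baselines and select the main peak.

5. Enter the detergent's refractive-index increment, about 0.133 mL/g. Leaving the protein default of 0.185 mL/g in place would underestimate the mass.

6. Calculate the molar mass from the scattering and concentration signals, and confirm that it is reasonably level across the middle of the peak.

7. Divide that mass by 510.6 g/mol to obtain the number of molecules per micelle. Repeat the injection to estimate precision.

Have the students label the peak as dodecyl maltoside micelles and report its mass and aggregation number.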